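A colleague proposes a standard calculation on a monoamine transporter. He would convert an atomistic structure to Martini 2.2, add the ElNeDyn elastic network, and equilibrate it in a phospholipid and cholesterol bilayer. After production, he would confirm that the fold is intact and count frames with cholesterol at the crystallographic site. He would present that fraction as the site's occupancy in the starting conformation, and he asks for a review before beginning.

The proposal needs one substantial change. With this model and the network alone, a core-facing tyrosine in monoamine transporters swings into the bilayer, and cholesterol binding at the site changes considerably. An intact fold would therefore not justify assigning his number to the starting conformation.

He should restrain that tyrosine, Y274 in human dopamine transporter numbering, inward from the beginning of equilibration to the end of production. A sensible first choice is V = ½k(x − x₀)², where x runs from its outermost bead to a core backbone bead it points toward. The mapped atomistic structure gives x₀. The starting k is RT/σ², with σ the atomistic standard deviation of x. He should plot x to confirm the inward orientation and never adjust k to reach a preferred occupancy.

His original run remains useful, because the restraint might be suppressing a state the real protein visits. I recommend proceeding with both sets and reporting them side by side, with the restrained set described as the core-facing state.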